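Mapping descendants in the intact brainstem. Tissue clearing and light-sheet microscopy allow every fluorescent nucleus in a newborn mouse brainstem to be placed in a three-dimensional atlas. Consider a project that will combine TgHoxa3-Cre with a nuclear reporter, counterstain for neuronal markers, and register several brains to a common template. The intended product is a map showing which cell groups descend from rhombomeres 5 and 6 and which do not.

A map drawn directly from these images would risk placing whole r6 populations outside the r5/r6 lineage. Imaging every cell makes the survey feel complete, but the microscope detects only the descendants of cells that recombined. TgHoxa3-Cre misses part of r6 at E11.5. MafB-Cre, which carries the same r5/r6 description, recombines that segment throughout. The Lbx1/Phox2b neurons beside the nucleus ambiguus illustrate the consequence. They are dark with TgHoxa3-Cre and labeled with MafB-Cre, and they presumably arise in caudal r6.

A sound atlas is built in five steps.

First, cross TgHoxa3-Cre and MafB-Cre separately to one nuclear reporter. Add a third cross with Egr2-Cre, a marker of r3 and r5, if individual segments are to be distinguished.

Second, verify coverage in embryos at the time the neurons are specified, using E11.5 for the Lbx1/Phox2b class. Stain for Hoxb4 and confirm that reporter signal fills r5 and r6 up to the r7 border. Repeat this check whenever the reporter or background changes.

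Third, clear and image the newborn brains under matched conditions. Define each cell group by position and markers, independently of the reporter, so that wholly unlabeled groups are still counted. For every animal, divide the group's reporter-positive nuclei by its total nuclei.

Fourth, read the drivers together. A group labeled by all three belongs to r5. One labeled by both r5/r6 drivers but not by Egr2-Cre belongs to rostral r6. Labeling confined to MafB-Cre makes a group a candidate for caudal r6.

Fifth, examine those candidates for recombination in r7 and late Cre expression, and exclude both before entering the assignment. Deleting a gene the neurons require with each driver can add support.

Base the atlas on MafB-Cre, and color a group as arising outside r5/r6 only when it remains dark after full coverage has been verified.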